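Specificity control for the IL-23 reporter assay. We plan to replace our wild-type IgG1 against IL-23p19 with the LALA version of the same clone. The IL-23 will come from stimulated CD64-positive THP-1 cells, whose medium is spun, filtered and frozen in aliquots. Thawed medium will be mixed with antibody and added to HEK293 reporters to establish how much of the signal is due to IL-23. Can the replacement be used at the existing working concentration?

1. Check what will be in the well. Fc format matters when CD64-positive THP-1 cells secrete IL-23 alongside the reporters. There, wild-type IgG1 is about 5 to 20 times more potent than its LALA counterpart, an advantage that requires an Fc able to bind Fcγ receptors. Spinning and filtering remove the producers from this assay, and the two formats neutralize premixed cytokine equally well.

2. Dilute the LALA stock to the molar concentration used for the wild type. The binding sites are the same, so there is no loss of potency to make up for.

3. Premix antibody and thawed medium for the usual time, then add them to the reporters. Keeping the timing constant lets you compare new runs with old ones.

4. Include the usual antibody-free, isotype and fresh-medium wells. These show the full signal, any nonspecific antibody effect and the background.

5. Record the new reagent and its lot so that the change can be traced. Adopt the LALA antibody at the existing working concentration, without adding a co-culture test.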